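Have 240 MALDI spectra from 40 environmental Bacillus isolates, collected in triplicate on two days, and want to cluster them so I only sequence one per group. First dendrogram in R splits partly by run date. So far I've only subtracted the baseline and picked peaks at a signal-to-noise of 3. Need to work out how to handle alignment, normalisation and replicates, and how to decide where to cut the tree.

Reprocess all 240 spectra together, then cluster one consensus per isolate. The date split probably reflects mass drift and noise peaks, or differing sporulation.

In MALDIquant, trim to 3 to 15 kDa, square-root transform, smooth (Savitzky-Golay, half-window 10), remove the baseline (SNIP) and normalise to total ion current. Discard weak spectra, then run alignSpectra with a tolerance near 0.002. Pick peaks at a signal-to-noise of 5 and bin at 0.002. Keep peaks found in at least two of three replicates on both days, filtering within each isolate so that rare species keep their markers. Cluster with average linkage on Dice distances, since presence or absence is less sensitive to day effects than intensity.

To choose the cut, first build separate profiles for each day and calculate each isolate's distance to itself across days. Cut near the 95th percentile of those distances, after investigating outliers. Err towards splitting, since an extra sequence costs less than a missed species.

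If dates still separate, overlay the offending spectra. Shifted peaks need better alignment, whereas different peaks suggest spores, so regrow those isolates for 12 to 16 hours on one medium and extract them together.

Sequence each group's most central isolate, all singletons and a second member of large groups. Use gyrB or rpoB, because 16S barely resolves the B. cereus and B. subtilis groups.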